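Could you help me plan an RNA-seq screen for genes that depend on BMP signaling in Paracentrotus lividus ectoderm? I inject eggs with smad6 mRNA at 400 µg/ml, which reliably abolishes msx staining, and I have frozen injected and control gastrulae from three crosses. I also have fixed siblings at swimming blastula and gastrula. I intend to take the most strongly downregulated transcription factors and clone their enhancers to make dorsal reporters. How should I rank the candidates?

Before sequencing, find out what your injections blocked. Above about 220 µg/ml, Smad6 also suppresses Nodal targets, so your downregulated list would probably mix ventral genes with dorsal ones. Losing msx cannot rule this out, because Nodal induces BMP2/4 and blocking either removes msx.

1. Stain your fixed blastulae for chordin, a direct Nodal target, and your gastrulae for onecut/hnf6. At 400 µg/ml, expect chordin loss and onecut/hnf6 throughout the ectoderm. If so, the frozen samples cannot isolate BMP dependence.
2. Inject a fresh series, such as 100, 150, 200 and 300 µg/ml. Selectivity is expected below about 180 µg/ml, but that limit rests on qualitative staining and can shift with injection volume and mRNA quality.
3. Collect sequencing material at a dose where siblings lose msx, keep chordin and expand onecut/hnf6 only dorsally.
4. Rank genes by the size and consistency of their decrease across crosses. Before cloning enhancers, confirm by in situ hybridization that each candidate is dorsal in controls and reduced in BMP2/4 morphants.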